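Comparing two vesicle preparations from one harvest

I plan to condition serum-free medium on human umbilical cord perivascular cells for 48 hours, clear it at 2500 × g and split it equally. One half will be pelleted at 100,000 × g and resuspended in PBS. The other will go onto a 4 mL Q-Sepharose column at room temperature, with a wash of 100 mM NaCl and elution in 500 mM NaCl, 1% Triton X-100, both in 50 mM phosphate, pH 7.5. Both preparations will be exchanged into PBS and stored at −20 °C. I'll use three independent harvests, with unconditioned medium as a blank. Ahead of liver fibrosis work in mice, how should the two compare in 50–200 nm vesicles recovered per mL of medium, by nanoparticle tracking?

Nanoparticle tracking counts anything that scatters enough light and diffuses at the right rate, so we need to ask what physically survives each route. Charged resin and 500 mM salt might favour more anionic vesicles or cause some aggregation, but vesicles generally tolerate both, and I'd expect only modest changes from them.

The 1% Triton X-100 is much more serious. That is roughly sixty times its critical micelle concentration, and well above the 0.1% or so commonly used to dissolve vesicles as a control. At room temperature, with so little lipid present, most will be solubilised during elution. Exchanging into PBS won't restore them, and Triton micelles are poorly removed by dialysis or ultrafiltration.

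You could still get counts with no intact vesicles present. Triton micelles, at roughly 10 nm, are too small to track, but protein aggregates, detergent-resistant remnants and reassembled lipid particles can fall within 50–200 nm, especially after freezing at −20 °C. Unconditioned medium won't correct for these, because it lacks the cell-derived material that forms them. The pellet will contain some aggregates too, and lose some vesicles, but nothing in that route dissolves the membranes.

I therefore expect the ultracentrifuged half to give far more intact vesicles per mL. The column half will probably give lower particle counts too, and even a respectable count would not demonstrate vesicle recovery. Remove the Triton and elute with salt alone, then exchange into PBS and preferably store aliquots at −80 °C. Check for membrane-bound particles by electron microscopy, and confirm that counts fall when you add detergent to an aliquot. Only then will the yield comparison be meaningful. I wouldn't put the present eluate into mice, since it would be largely vesicle lysate with residual detergent.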